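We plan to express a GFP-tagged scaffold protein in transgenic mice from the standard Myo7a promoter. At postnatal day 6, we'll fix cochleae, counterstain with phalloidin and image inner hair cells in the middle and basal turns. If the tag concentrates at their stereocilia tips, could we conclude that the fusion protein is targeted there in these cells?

Relying on a promoter to cover a population can mislead, because cells it misses are left out of the picture. In freshly injured mouse hearts, for instance, an activation reporter misses most activated fibroblasts, probably through lag. For that to matter, your cells must be among those poorly covered.

With this promoter, those are outer hair cells. It follows the canonical Myo7a isoform, and is weak in apical ones and essentially off in basal ones, so targeting them means replacing it. You are imaging inner hair cells, where it is strong at day 6. Go ahead with this construct, and read tip enrichment as showing where the fusion protein goes in those cells.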